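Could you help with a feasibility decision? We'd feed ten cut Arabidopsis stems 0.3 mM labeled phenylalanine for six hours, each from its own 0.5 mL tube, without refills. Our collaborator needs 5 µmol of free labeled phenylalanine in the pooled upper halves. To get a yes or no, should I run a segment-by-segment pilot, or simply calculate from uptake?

Calculating would credit one pool with everything absorbed, which inflates it whenever other destinations take a share. Protein assays overstate fat-cell protein in that way, by including leftover albumin. In your stems, the lignifying base probably captures label, apparently faster when fed, and free label above the first 2 cm is 20–30 times lower despite uniform native pools. The calculation will therefore be much too generous.

But an overestimate can mislead your decision only by turning a no into a yes. Your tubes contain 5 mL altogether, which at 0.3 mM is 1.5 µmol. Even if the stems drained them and consumed nothing, you would have under a third of the requirement. Use the uptake calculation, skip the pilot, and tell your collaborator that this design cannot supply enough.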